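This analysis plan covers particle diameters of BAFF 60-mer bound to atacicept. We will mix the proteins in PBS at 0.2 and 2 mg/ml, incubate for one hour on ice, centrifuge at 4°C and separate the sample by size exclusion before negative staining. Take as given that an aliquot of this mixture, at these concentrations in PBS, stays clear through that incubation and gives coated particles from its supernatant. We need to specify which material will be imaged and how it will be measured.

The customary choice is to load the clarified supernatant and image the early column peak, and we will do exactly that. The choice goes wrong when BAFF 60-mer and excess atacicept are mixed at high concentration, around 3 and 30 mg/ml. That mixture precipitates on ice, and its complex has to be recovered by dissolving the pellet at room temperature. Our own mixture remains clear when chilled at the working concentrations and in the working buffer, and its supernatant supplies complex. The routine procedure therefore samples the right material.

After the cold spin, we will inject the supernatant and pool the peak that elutes before free atacicept. We will dilute the pool to 20 µg/ml, apply 2.5 µl per grid and stain with 2% (w/v) uranyl formate. BAFF alone will be stained in the same way.

We will measure separate, intact particles at the same magnification in both samples, using about 220 Å for bare particles and 340 Å for coated ones as guides. We will report both diameter distributions and the difference between their means.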